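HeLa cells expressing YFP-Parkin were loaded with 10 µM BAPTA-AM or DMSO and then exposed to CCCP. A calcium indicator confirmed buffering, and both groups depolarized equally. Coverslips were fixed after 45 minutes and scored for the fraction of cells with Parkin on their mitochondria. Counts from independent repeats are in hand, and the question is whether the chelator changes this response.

Begin with what generates the signal. A damaged mitochondrion accumulates PINK1, recruits Parkin, is enclosed by an autophagosome and is finally digested. Its disappearance therefore depends on both selective tagging and the shared autophagy machinery. Since 10 µM BAPTA-AM can suppress that machinery, reduced disappearance cannot identify which part failed.

Separating them requires a measure of the shared part. LC3-II reflects production minus degradation, and bafilomycin removes the degradation term. Thus flux = LC3-II with bafilomycin − LC3-II without it. A clearance experiment needs a chelator dose that keeps this difference near the vehicle value.

These coverslips, however, were scored for Parkin arrival at 45 minutes. That event precedes engulfment and needs neither autophagosomes nor lysosomes. Degradation does not generate this signal, so a flux titration is unnecessary for the question asked.

Proceed with the ordinary comparison. Divide positive cells by total cells for each group in each repeat, then report the mean paired difference with its confidence interval. State the conclusion as the effect of BAPTA-AM on Parkin recruitment.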